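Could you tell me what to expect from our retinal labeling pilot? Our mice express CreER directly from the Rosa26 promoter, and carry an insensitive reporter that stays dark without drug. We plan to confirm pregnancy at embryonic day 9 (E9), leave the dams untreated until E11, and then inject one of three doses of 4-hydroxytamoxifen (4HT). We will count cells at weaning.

Drug-independent labeling is the usual concern with CreER, but your reporter takes care of that.

Your timetable does resemble a troublesome one, in which an inducible system goes untouched while the embryo develops. A promoter kept off that long can stop responding, probably through epigenetic silencing. When CreER at Rosa26 is under Tet control, doxycycline has to begin around E2–E4 for sparse labeling, and extra 4HT won't rescue a late start.

That failure needs a promoter waiting for its inducer, and you have none. Your embryos transcribe CreER all along, and only the protein waits for the drug. Expect labeling to increase with 4HT dose, although the pilot must tell you the actual numbers. Confirm pregnancy at E9, inject at E11 as planned, and choose the dose that gives the most retinas with well-separated cells.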